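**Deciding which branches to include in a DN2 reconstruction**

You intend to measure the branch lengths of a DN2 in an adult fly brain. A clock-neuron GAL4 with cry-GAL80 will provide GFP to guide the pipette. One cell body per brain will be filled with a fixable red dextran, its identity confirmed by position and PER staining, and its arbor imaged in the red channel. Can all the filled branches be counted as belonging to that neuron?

**Action:** Trace the red channel outward from the filled cell body, and include every branch that is continuous with it. The pipette determines which neuron contains dye, so these branches belong to your DN2 regardless of what else is green.

**Why this is sufficient:** Ownership becomes doubtful when fibers are traced from the genetic reporter. With certain driver choices, cry-GAL80 leaves CRY-positive s-LNvs and DN1as labeled in the adult brain, and their arbors can be mistaken for DN2 branches. Such tracings require counterstained cell counts and confirmation with a narrower driver. In your preparation, GFP only helps you aim, and the identity of the filled cell is established separately.

**Routine procedure:** Acquire red and green sequentially to limit bleed-through. Confirm that the dye occupies one cell body and that the fine tips are well filled, as you would for any injection. Reconstruct the arbor in three dimensions and sum the segment lengths for each branch.

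**Decision:** Keep the current genotype and report the measurements as single-DN2 anatomy.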